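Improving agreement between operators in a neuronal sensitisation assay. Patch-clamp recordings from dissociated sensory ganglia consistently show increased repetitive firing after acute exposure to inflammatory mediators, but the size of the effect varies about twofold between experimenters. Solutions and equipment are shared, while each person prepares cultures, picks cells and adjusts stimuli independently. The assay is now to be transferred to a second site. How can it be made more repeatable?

Standardise stimulation and cell selection first, as these are the likeliest sources of disagreement. Spike counts depend steeply on stimulus strength, and sensory neuron subtypes differ in their mediator responses. Small neurons often start close to repetitive firing, so medium to large ones can shift further towards it, and operators who favour different sizes may get different effects. This may not hold for spike counts, so plot your effect against diameter.

Use one locked protocol. For example, hold at about minus 60 mV, find rheobase with an automated search, then deliver one-second steps at one, two and three times baseline rheobase, reusing those same currents after treatment. Fix the timing, with five minutes to stabilise after break-in and a set mediator exposure. Specify a diameter range and baseline firing pattern, ideally with a live marker such as IB4, and preset limits for resting potential and access resistance. Record one cell per coverslip, interleave blinded vehicle controls, and analyse absolute change in spike count with a shared script, keeping size classes separate.

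Cultures are the next suspect. Fix animal age and sex, enzyme lot, digestion time, trituration and recording window, and especially NGF and serum, since prior sensitisation can shrink the effect.

To locate the variation quickly, have someone reanalyse existing traces blind, comparing cell size, baseline firing and injected current. Then have operators record from each other's cultures across three or four preparations. If the difference follows the culture, centralise preparation or retrain. If it follows the operator, compare technique side by side.

Before transfer, agree an acceptable effect range, train the new operator in person, and match bath temperature, perfusion exchange time and mediator aliquots.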